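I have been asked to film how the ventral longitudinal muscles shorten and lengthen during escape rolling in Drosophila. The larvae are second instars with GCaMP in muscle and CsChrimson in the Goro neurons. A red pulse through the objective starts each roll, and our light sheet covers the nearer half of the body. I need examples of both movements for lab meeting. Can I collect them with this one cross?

What does the pulse excite? If it drove nociceptors, I would expect mostly contraction, because larvae roll toward nociceptive input and the muscles facing the lens would usually be entering the bend. But our channel is in Goro, the downstream command neurons, so the pulse creates no lopsided nociceptor signal. Goro activation can give both views, and I have no reason to change the cross. I will record as usual, sort the clips into shortening and lengthening, and count them as I go, since the exact split is not established.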